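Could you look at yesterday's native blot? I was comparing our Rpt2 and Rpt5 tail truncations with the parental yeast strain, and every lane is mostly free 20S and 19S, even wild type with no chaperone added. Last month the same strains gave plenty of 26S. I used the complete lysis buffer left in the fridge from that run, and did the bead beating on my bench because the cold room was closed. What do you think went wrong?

My best bet is that the 26S fell apart during lysis because it ran short of ATP. With untreated wild type affected too, I'd suspect the following, in order.

1. The stored buffer had lost ATP. A month in the fridge is unreliable for ATP and DTT, and lysate quickly consumes what ATP remains. Make fresh buffer with 5 mM MgCl2 and 10% glycerol, adding 1 mM DTT and 2 mM ATP from a frozen, neutralized stock on the day.

2. The samples warmed up. Bead beating generates heat, which destabilizes the 26S and speeds ATP loss. The bench is fine if you use 30 second bursts with a minute or two in ice water between them, then spin at 4 °C.

3. The complexes separated in the gel. This is less likely if that step hasn't changed, but with the cold room closed, did the gel run warm too? Pack the tank in ice and include ATP and magnesium in the gel and running buffer.

Before repeating the panel, split one wild-type pellet between old and fresh buffer and lyse both with careful cooling. If only fresh buffer restores 26S, it was the buffer, and if both do, it was heat. If neither does, add creatine phosphate and creatine kinase to regenerate ATP, and run a known good sample to check the gel. Don't judge the truncations from yesterday's blot.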